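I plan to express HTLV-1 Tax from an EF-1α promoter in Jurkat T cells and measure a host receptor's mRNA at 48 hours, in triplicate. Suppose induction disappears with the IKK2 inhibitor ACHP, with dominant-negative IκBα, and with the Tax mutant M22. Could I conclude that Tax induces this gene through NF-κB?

Most reviewers would ask whether blockade silences your plasmid's promoter, but EF-1α doesn't need NF-κB. My concern is that all three comparisons assume an unchanged input, and when a shared assumption fails, everything built on it errs together. In videos of airway cilia, beat frequency and moving area can both look lively in mostly dead tissue, because both come from the same flickering pixels, possibly caused by debris.

Your common input is Tax itself. If it dwindles, even a gene induced by another route will look NF-κB-dependent.

So you couldn't conclude that yet. In T cells, NF-κB activity can keep Tax protein stable, and all three manipulations can deplete it while its mRNA barely moves. Not every lab sees this, so run a linear-range Tax blot on the cultures supplying your RNA. If Tax falls, titrate wild-type plasmid downward in uninhibited cells, holding total DNA constant. Claim a downstream role only if blocked samples show much less induction than controls with equal Tax protein.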